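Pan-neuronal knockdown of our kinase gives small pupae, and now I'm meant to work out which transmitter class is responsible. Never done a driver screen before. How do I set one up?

Cross your RNAi line to a small panel of Gal4 drivers in parallel and see which reproduces the small pupae. I'd use ChAT (acetylcholine), VGlut (glutamate), Gad1 (GABA), TH (dopamine), Trh (serotonin) and Tdc2 (octopamine and tyramine). Add dimm (peptidergic, including insulin cells) and Dilp2 (insulin cells), since neurosecretory cells are prime suspects for size.

- Cross about ten RNAi virgins to five driver males, keeping UAS-Dicer-2 if you used it originally.
- Include your pan-neuronal cross in every batch, plus each driver and the RNAi crossed to the background strain.
- Collect eggs for four hours and move 30 to 40 first instars into each vial at 25°C, because crowding alone shrinks pupae.
- Set up six vials per genotype across two rounds.
- Photograph about 20 pupae per vial blind, calculate volume from length and width, and record sex and pupation time. Analyse vial means.

A hit should be smaller than both parental controls. Confirm it with a second hairpin and an independent driver, and co-stain for Dilp2, since transmitter drivers can include unexpected cells. Common Gad1 and VGAT lines label different, only partly GABA-positive larval neurons, and VGAT includes the insulin cells, so their agreement doesn't establish a GABAergic requirement. If a hit labels insulin cells, subtract them with Dilp2-LexA and LexAop-Gal80 and see whether size recovers.

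If nothing hits, the drivers may be weak or several classes may contribute. In that case, subtract one class at a time from the pan-neuronal knockdown, starting with ChAT-Gal80. Expand the RNAi stock now, as virgins are usually the bottleneck.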